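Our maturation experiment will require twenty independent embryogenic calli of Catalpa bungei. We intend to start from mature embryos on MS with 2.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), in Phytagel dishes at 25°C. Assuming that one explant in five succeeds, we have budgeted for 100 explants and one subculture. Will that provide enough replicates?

Reviewer's comment: This calculation assumes that a customary method transfers to your material. Where it doesn't, extra replicates merely multiply the failures.

For reasons still unknown, these embryos respond to your medium with brown callus that dies, so you could finish with no lines at all.

Budget instead for three stages. MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA) gives green, compact callus on somewhat over half the explants. Keep it, since nearly half turns yellow-green on DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. About a sixth of that becomes embryogenic on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. That makes roughly four per hundred explants, so plate at least 500, with a margin because these rates rest on one genotype.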